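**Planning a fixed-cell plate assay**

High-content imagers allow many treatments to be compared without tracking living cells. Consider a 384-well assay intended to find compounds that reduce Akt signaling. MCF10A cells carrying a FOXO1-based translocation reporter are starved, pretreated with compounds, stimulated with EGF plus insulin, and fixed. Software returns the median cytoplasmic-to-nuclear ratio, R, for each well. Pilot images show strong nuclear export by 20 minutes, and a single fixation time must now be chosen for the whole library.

Fix the plates well after the first hour, taking two hours as a provisional choice. Export at 20 minutes is only partly attributable to Akt, with the remainder probably driven by other kinases. Even a compound that blocks Akt completely permits a temporary rise in R, so early fixation can make a true hit look weak or inactive. Subtracting unstimulated wells does not help, since they lack this rise.

Confirm the timing before committing the library:

1. Prepare unstimulated wells and stimulated wells pretreated with vehicle, MK2206 or ipatasertib. Use each drug at its lowest fully effective concentration.
2. Fix replicate sets at 0, 20, 60, 90, 120 and 240 minutes.
3. Subtract each treatment's time-zero R to obtain ΔR, and calculate f = ΔR(inhibitor)/ΔR(vehicle).
4. Select a time after f has settled near zero for both drugs, while vehicle wells remain elevated.

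Also test lower growth factor doses, because a saturated reporter can conceal partial inhibition. The delay of roughly one hour may differ with another construct, cell line or stimulus. Questions about earlier events require a separate readout, such as phospho-PRAS40 staining.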